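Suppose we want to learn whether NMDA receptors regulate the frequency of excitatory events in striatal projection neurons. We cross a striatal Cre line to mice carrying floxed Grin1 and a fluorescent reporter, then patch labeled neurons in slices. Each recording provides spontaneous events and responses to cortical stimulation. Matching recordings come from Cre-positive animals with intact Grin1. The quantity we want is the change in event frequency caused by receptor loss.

Begin with how a cell enters the sample. Fluorescence requires recombination of one reporter allele. Loss of current requires recombination of both Grin1 alleles and turnover of existing receptors. The first event does not guarantee the others.

Let f be the fraction of labeled cells affected, m the normal event frequency, and d the change in affected cells. If the remainder are normal, the labeled population has the mean

f(m + d) + (1 − f)m = m + fd.

A comparison by genotype thus estimates fd, although we wanted d. When f is one half, half the effect disappears.

We cannot deduce f from the allele or from early Cre expression. In hippocampal neurogliaform cells, Nkx2.1-Cre brings it close to 1. With Htr3A-Cre and the same allele, about half keep NMDA/AMPA ratios above 1 and only a quarter are null, with no gain between roughly one and three weeks of age. These are tentative values, and a striatal driver needs its own pilot. The procedure follows.

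1. We need a measure of receptor function in every cell. Under GABA blockade, record peak AMPA current A at −70 mV. Block AMPA receptors and record peak NMDA current N at +50 mV with an unchanged stimulus. Calculate R = N/A, checking some cells with AP5. Because doubling A also halves R, examine N itself.

2. We need a boundary. Use the lowest R among controls matched for age and lineage. The fraction of labeled mutant cells below it estimates f, as a statement about function rather than genotype.

3. Obtaining n affected cells takes about n/f recordings.

4. To recover d, plot frequency against R and analyze the two sides of the boundary separately.

5. Finally, test our assumption that the remainder are normal. If escapers and unlabeled projection neurons in mutant slices match wild type, d is probably cell autonomous. A common shift suggests a circuit effect.

If the pilot shows uniform loss, f equals 1 and pooling is valid.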